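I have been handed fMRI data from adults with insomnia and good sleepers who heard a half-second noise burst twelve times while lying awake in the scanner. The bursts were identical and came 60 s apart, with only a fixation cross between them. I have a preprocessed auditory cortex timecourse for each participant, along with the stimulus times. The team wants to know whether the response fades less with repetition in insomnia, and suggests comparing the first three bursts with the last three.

A hasty verdict would wrongly reject this comparison as contaminated by BOLD undershoot. That worry belongs to blocks of closely spaced stimuli, where each response lands on the negative tails of earlier ones. The tails accumulate, so a group with a shallower undershoot keeps a higher plateau and seems to adapt less. With such data, I would measure the dip after each block and account for it before interpreting the decline.

These bursts, though, are 60 s apart. The response to a brief sound, undershoot included, is essentially over in about half that time. The twelfth burst starts from a recovered baseline just as the first does, so there is nothing to accumulate. Early versus late is the right comparison, and I will go ahead with it.

1. I will cut out an epoch around each burst and exclude those spoiled by motion, using one rule for both groups.
2. I will express each epoch as percent change from the mean of the 4 s before its burst.
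3. I will take the mean at 4–6 s as the amplitude, confirming that this covers the peak in the timecourse pooled across groups.
4. For each participant, I will average bursts 1–3 and bursts 10–12, then calculate late minus early. A negative score means that the response faded.
5. I will compare scores between groups with Welch's t-test and report the difference with its confidence interval.
6. I will also report the early amplitudes and plot all twelve responses, so that any difference in starting level is visible.

If the insomnia group starts at a similar level and declines less, I will report reduced habituation of its auditory response. This design needs no matching or adjustment for undershoot.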